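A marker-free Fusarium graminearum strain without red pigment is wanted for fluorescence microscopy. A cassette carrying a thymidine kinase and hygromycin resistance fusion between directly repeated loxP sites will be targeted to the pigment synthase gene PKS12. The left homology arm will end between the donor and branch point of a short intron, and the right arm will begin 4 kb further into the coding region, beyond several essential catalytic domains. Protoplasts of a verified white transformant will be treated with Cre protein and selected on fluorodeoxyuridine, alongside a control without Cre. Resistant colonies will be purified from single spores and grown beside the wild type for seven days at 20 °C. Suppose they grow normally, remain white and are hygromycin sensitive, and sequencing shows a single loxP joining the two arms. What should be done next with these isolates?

Fluorodeoxyuridine resistance alone could come from a mutated or silenced thymidine kinase, leaving the cassette in place. Here, though, the isolates are also hygromycin sensitive, and the sequence shows one loxP joining the arms, which is exactly the product expected from excision. Whatever background appears on the plates without Cre, it cannot undermine that direct evidence. An active cassette reinserted elsewhere should have preserved hygromycin resistance, and Cre delivered as protein leaves no gene behind.

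Could an isolate still contain a mixture of nuclei? Protoplasts can carry several, but single-spore purification should have separated them, and nuclei retaining the cassette would be expected to support growth on hygromycin. I see no reason for another round.

The junction deserves some thought because the left arm ends inside an intron. Removing the cassette leaves a splice donor followed by a short loxP scar, and that donor might pair with a downstream acceptor to give a stable, even in-frame, message. If the gene had merely been interrupted within the intron, such splicing could restore the enzyme. In this design, however, about 4 kb is gone, including several essential catalytic domains. No splicing pattern can recover sequence that is absent from the genome, so any resulting protein would be unable to make the pigment precursor. The isolates' remaining white after excision agrees with that.

Pigmentation does vary with medium, age and temperature, but the wild type grown alongside for seven days supplies the comparison, and my confidence rests on the deletion as well as the color. Normal growth gives me no reason to suspect important damage from protoplasting or selection, although it cannot exclude every incidental mutation. For a microscopy host, that small uncertainty does not warrant rebuilding the allele or analyzing its transcripts.

I am confident that these are the marker-free, pigment-deficient isolates wanted. I would freeze spore stocks of the verified isolates and take one forward for introducing the fluorescent reporters, with hygromycin available again for selection.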